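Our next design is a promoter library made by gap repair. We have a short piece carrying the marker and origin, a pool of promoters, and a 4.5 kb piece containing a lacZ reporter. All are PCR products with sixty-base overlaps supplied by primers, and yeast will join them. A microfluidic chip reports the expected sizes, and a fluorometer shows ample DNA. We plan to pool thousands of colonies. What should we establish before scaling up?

We should establish that the pieces extend all the way to their intended ends. Beyond three or four kilobases, be wary even of a very accurate enzyme. An absent overlap changes our reporter's length by around one percent, which neither instrument will reliably flag. Cells may still grow by sealing up a plasmid without the reporter. If you wanted one clone, you could screen past that, but in a pool you keep every failure.

Make primers about twenty bases long against the first and last bases of each intended product. Use the cleaned, diluted product as template, with a water control and a known good construct alongside. Why new primers? Because the old ones carry the overlaps and would put them back.

If only the good construct gives a band, remake the piece with another polymerase and repeat. Accept a modest loss of fidelity, since a perfectly copied reporter is worthless if it never joins. We don't know how widespread this problem is, so check junctions in a small pilot transformation.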